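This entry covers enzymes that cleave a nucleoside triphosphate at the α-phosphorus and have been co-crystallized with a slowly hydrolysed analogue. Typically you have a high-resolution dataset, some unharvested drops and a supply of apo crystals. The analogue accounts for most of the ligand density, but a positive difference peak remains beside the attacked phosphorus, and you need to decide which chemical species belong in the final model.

1. Leave identical analogue co-crystals to finish reacting, and use them as your product reference. Product made in place can keep its inverted phosphate, with the new oxygen on the attack axis, even without ordered metal or leaving group. Added product can relax and leave that site empty, making a mixture resemble a pentacovalent intermediate.
2. Add no fresh analogue, because it resupplies substrate. Allow about 3/k for 95% conversion, where k is the observed first-order rate constant, and harvest at several ages.
3. Require omit maps with a clear monophosphate and no β- or γ-phosphate, so that completion is established independently.
4. Build the product from a ligand-free start in several crystals, to avoid importing a published pose.
5. Compare it with product soaked into apo crystals, since the evidence for differing poses comes from one enzyme. See which puts an oxygen in your peak. If the poses agree, use either.
6. Refine tetrahedral substrate at occupancy q and aged product at 1 − q. Estimate q from the leaving group, which belongs only to substrate if it departs after cleavage.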